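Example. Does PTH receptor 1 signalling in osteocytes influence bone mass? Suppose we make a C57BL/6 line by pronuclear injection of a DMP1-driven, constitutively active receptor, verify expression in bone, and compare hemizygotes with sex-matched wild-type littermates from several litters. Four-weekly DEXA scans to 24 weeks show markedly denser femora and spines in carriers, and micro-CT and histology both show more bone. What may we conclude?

We may conclude that activating PTH receptor 1 in DMP1-expressing cells, chiefly osteocytes, is sufficient to increase bone mass markedly in these mice.

The comparison is sound because littermates share their genetic background and rearing, sex is matched, and the difference appears across several litters. DEXA alone can be influenced by bone size, but micro-CT and histology confirm that there really is more bone.

With only one line, could the insertion site be responsible? Injected transgenes do sometimes disrupt or activate genes where they land. To explain this result, however, the insertion would have to affect one of the few genes capable of greatly raising bone mass, and do so with the other chromosome intact. Most disruptions have little visible effect in a single copy. The accident would also have to mimic a biologically expected action of the very receptor we have shown to be expressed in bone, since PTH signalling in osteocytes suppresses sclerostin and so releases a brake on bone formation. That coincidence is far less likely than the receptor doing its job. A second founder line would formally address it, but we would expect the same direction of effect, with its size depending on expression level.

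The answer to our question is therefore yes. Signalling through this receptor in osteocytes can influence bone mass, and sustained activation raises it in both the femur and the spine.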